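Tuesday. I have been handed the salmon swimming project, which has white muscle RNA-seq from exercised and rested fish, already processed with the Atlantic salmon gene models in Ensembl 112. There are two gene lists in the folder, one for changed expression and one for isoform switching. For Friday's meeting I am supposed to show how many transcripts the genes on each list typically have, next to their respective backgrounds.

These numbers are whatever an automated gene build chose to keep, and this build never goes past ten. That looks technical to me, though I can't prove it. A ten might really be fifteen, so straight averaging would probably shortchange the richer list.

I'll tally the untouched annotation first to see the edge myself. My slide will end at "10+" and show each group's share there. I'll average without those genes in both lists and both backgrounds, noting that this covers only the lower counts and doesn't recover the true means. The expression calls stay as they are.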